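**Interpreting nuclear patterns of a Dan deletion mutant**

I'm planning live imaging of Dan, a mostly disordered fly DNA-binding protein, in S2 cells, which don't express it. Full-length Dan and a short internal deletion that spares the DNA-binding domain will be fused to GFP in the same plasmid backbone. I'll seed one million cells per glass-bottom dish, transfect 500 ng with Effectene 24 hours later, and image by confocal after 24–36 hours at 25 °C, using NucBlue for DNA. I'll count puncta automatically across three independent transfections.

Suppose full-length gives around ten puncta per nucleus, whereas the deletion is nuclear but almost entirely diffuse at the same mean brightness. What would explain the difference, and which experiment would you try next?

A GFP fusion appears as puncta when molecules gather at much higher concentration than in the surrounding nucleoplasm. For a mostly disordered DNA-binding protein, this commonly involves two activities: the DNA-binding domain places it on chromatin, and many weak contacts with itself or with partners recruit further molecules. Removing a segment that supplies those contacts can disperse the protein while leaving nuclear import intact. Such assembly depends on concentration, so the matched brightness matters, and S2 cells have no endogenous Dan to recruit the mutant into clusters.

Could GFP be making the puncta? Some variants dimerise weakly, but both constructs carry the same tag at the same nuclear level, and one stays diffuse. Tag clustering therefore cannot account for the contrast, and any interference with Dan has plainly not prevented the full-length fusion from assembling. The difference follows the Dan sequence.

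The best explanation is that the deleted segment is required for Dan to form nuclear puncta, most likely because it mediates self-association or binding to a partner. Lower expression and failed nuclear import are excluded by your observations. The puncta could be condensates, although images alone do not distinguish liquid droplets from stable assemblies or clusters on chromatin.

I would next do fluorescence recovery after photobleaching on the full-length puncta, using the same live-cell setup. Bleach one punctum per nucleus in cells of similar brightness, follow it for a few minutes, and bleach equal areas of nucleoplasm in both constructs for comparison. Substantial recovery within seconds to tens of seconds would indicate dynamic assemblies that exchange Dan with their surroundings, whereas little recovery would suggest stable binding or aggregation. If they are dynamic, comparing droplet formation by the two purified proteins would then test whether the segment drives self-association directly.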